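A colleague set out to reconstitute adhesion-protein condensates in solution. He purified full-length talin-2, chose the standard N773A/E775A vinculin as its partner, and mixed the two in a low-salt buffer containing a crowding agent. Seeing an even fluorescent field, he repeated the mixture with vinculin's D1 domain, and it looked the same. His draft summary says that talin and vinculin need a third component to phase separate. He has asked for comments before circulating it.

The conclusion does not follow, because neither reagent is expected to condense closed talin-2. N773A/E775A relieves one of vinculin's two head–tail contacts, while droplet formation under these conditions requires relief of both. D1 has no tail to inhibit it, but it appears unable to tie talin dimers into a network. The decisive reagent has not yet been tried.

I recommend the following revision.

1. Build full-length human vinculin in which the head changes N773A/E775A are joined by the tail changes K944Q/R945Q/K1061Q. Bacterial expression with a C-terminal SNAP–His tag is suitable and permits labelling. This set is sufficient, though not necessarily minimal.

2. Retain talin-2, including its dimerisation domain. The loosened E1772A form can increase condensation, but it is optional and does not form droplets by itself.

3. Bring the stocks together before diluting them into 10 mM imidazole, pH 7.5, containing 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, an oxygen scavenger and 0.25% methylcellulose (4000 cP). Allow for storage-buffer salt, which can suppress condensation.

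4. Titrate the proteins at a 1:1 ratio, provisionally from 1 to 6 µM. Quantify total droplet volume following a one-hour incubation at room temperature.

5. Document roundness, coalescence and recovery from photobleaching. Older droplets recover more slowly, so hold the age constant.

6. Test whether the droplets depend on the intended interactions. Adding A50I to the new construct should abolish them by blocking talin binding, unmodified vinculin should produce none, and truncating talin to remove dimerisation should greatly diminish them.

If the field is still even, the identity of the vinculin should be checked ahead of any increase in crowding. A third component, such as excess integrin β1D tail, can indeed promote condensation by opening talin, but these observations do not show that one is necessary. The revised summary should also state its buffer, since the two-contact requirement may not hold in other solutions or in cells.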